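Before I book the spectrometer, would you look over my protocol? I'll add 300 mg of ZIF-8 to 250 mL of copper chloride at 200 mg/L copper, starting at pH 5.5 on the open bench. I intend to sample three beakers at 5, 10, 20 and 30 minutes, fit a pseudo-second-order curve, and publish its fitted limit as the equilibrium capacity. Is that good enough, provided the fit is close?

Your schedule ends too soon. ZIF-8 is unstable in copper chloride, and rapid removal can be followed by partial release. Uptake at your last time point can then be around 20–30% above where it finishes. Your model allows only rising uptake, so a close early fit cannot warn you. Results vary from one group to the next, which is why you need to check in your own beakers.

The change that matters most is adding samples at 75 minutes, 120 minutes and 24 hours. Also include a beaker without solid, log the pH, and filter each small aliquot straight away. Inspect the raw concentrations before fitting anything. Should copper increase beyond the replicate spread, use a finer filter on a late aliquot to make sure you aren't counting particles. If uptake really declines, set the fitted parameters aside.

Carry on until successive copper readings show no trend. Then publish (200 − C) × 0.250/0.300 as the capacity in mg/g, with C as that final level in mg/L.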